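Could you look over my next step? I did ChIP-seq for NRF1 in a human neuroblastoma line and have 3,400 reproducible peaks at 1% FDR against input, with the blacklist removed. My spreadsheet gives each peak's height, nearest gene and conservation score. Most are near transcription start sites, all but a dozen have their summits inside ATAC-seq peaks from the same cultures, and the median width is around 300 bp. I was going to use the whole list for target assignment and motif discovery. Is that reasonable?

Yes, go ahead. The time to worry about a list like this is when a factor that occupies open DNA has a sizable share of its peaks, perhaps a quarter or more, in closed chromatin. Those calls are usually far from promoters and often fail to validate, regardless of the FDR, so I would normally set them aside. You have only a dozen summits outside accessible regions, on a map from the very same cultures. That suspect population is essentially missing, and filtering would leave your conclusions unchanged.

I would continue like this.

1. Take about 250 bp around the strongest part of each peak.
2. Label peaks centered within about 500 bp of a transcription start site as promoter sites, and assign them to those genes. Treat nearest-gene assignments for the others as tentative.
3. Run motif discovery on promoter and distal sites separately, with GC-matched backgrounds, since the preferred variant can differ.
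4. Confirm the targets you intend to pursue by qPCR on fresh ChIPs, as you would for any follow-up.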